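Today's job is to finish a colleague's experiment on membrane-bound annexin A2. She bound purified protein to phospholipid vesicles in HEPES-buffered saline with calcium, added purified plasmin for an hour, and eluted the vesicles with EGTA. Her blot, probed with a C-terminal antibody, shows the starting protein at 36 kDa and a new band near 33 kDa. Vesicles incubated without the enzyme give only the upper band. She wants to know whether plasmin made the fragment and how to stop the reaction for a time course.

A hasty answer would call this band ambiguous and send her off to buy a second inhibitor that she does not need. I do distrust a 33 kDa band from endothelial cells grown in serum. There, a chymotrypsin-like activity, probably from the serum, can make most of it, while plasmin makes a fragment of almost the same size. Keeping the protein whole in those cultures calls for chymostatin together with α2-antiplasmin.

Her tubes, however, hold purified proteins, lipid and buffer. There is no serum and there are no cells to supply that other activity, and the protein stays whole until plasmin is added. The ordinary reading is right, and I will proceed with a plasmin inhibitor alone.

1. I will prepare one batch of annexin-coated vesicles and divide it, so that every reaction starts with the same amount of substrate.
2. I will set up tubes with buffer only, with plasmin, and with plasmin preincubated with α2-antiplasmin. The inhibitor binds one to one, so I will use a severalfold molar excess.
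3. I will incubate them at her original temperature and take samples at 0, 5, 15, 30 and 60 minutes. Each sample will go straight into excess α2-antiplasmin on ice, so that cutting does not continue during handling.
4. I will pellet the vesicles, save the supernatant in case any fragment has come off, and elute with EGTA as she did.
5. I will blot equal fractions beside the starting protein, using the C-terminal antibody and a gel that separates 30–36 kDa well.

I expect the lower band to grow with time in the plasmin tube and to be absent from both controls. If so, I will report it as a plasmin product and recommend α2-antiplasmin as her stop reagent. Chymostatin has no job to do in this reaction.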